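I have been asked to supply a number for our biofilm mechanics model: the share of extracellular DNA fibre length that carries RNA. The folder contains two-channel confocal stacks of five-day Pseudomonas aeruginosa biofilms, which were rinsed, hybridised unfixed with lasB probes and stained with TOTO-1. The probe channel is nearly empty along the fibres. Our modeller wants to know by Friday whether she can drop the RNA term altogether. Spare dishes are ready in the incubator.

Entering zero would mistake hidden RNA for absent RNA, because the DNA it is bound to blocks probes. I need new images. Before hybridising, I'll expose spare dishes to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, then take the weakest treatment that reveals signal without breaking the fibres. My negative controls must get that treatment too. Even then, I'll be measuring only the accessible part of one transcript, so I'll label it a lower bound. The RNA term stays for now.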